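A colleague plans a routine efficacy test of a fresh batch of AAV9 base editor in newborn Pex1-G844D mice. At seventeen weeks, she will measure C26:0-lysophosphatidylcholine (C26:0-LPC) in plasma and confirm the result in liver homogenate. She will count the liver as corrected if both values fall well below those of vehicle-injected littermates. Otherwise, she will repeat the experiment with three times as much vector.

The pass criterion needs to change, because a good batch will fail it. Following neonatal editing in this strain, C26:0-LPC is still at untreated levels at around four months. By then, total liver C26:0, fat staining and gene expression are nearly normal. Her confirmation would only strengthen the wrong conclusion, since the LPC persists in liver as well as plasma. Tripling the vector is no answer either, as the elevation holds over a tenfold span of doses that all end up correcting about half of liver alleles.

There is no contradiction between the lipids. Total C26:0 adds up the fatty acid in all its free and esterified forms, and a sum can shrink while one term stays put.

I recommend the following revision.

1. Add wild types to the vehicle-injected controls, keeping age and diet the same throughout.

2. Sequence liver DNA from every mouse and calculate corrected reads as a fraction of all reads at the site.

3. Reserve tissue for histology before homogenizing, and score fat staining blind to group.

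4. Make total liver C26:0 and phytanic acid the main biochemical endpoints. This is the most important addition. Plasma total C26:0 responds too weakly to replace the tissue value.

5. Measure and report C26:0-LPC in the same animals, but remove it from the rule for passing or repeating.

Her report should claim liver recovery at the age tested. These endpoints have not been compared for their ability to forecast long-term health, and the remaining LPC has not been shown to be either harmless or permanent.

If none of the endpoints improves, she should look into the injections, the editing and the sampling time. If editing is substantial and the sections and responsive lipids resemble wild type, she should accept the batch at its present dose.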